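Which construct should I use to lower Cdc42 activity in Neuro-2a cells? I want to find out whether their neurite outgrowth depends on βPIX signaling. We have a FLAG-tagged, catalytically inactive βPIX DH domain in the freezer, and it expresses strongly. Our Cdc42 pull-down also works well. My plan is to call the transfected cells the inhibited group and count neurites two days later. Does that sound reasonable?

Check whether your fragment competes for an inhibitor before calling that group inhibited. Non-muscle myosin II suppresses Dbl-family exchange factors through their DH domains, so a dead domain can increase Cdc42-GTP, apparently by releasing the endogenous proteins.

Compare active/total Cdc42 across dead-fragment, wild-type-fragment and FLAG-only cultures. Then precipitate native βPIX using an epitope outside DH, and measure myosin IIB per unit of βPIX. Higher activity and less bound myosin with both fragments would support release. Findings vary between laboratories, so run this before counting neurites.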